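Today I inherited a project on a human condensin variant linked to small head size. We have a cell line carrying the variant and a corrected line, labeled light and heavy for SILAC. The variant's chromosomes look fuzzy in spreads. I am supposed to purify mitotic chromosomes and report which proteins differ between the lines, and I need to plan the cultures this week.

My instinct is to pool equal cell counts, but that only works if both lines' chromosomes come through purification equally well. Losing condensin can roughly halve recovery, apparently through fragility. If this variant does likewise, I would mistake missing chromosomes for missing proteins. I cannot count on dividing by H4 later, since that could inflate background proteins that were never lost.

The evidence comes from depletion in one cell line, so I will first compare pilot DNA yields per mitotic cell. If they match, early mixing is fine.

If the variant yields less, I need extra flasks of it and separate, identical isolations, aiming for about 80% mitotic cells. I will pool about three preparations per line and read each DNA concentration c by PicoGreen before any SDS goes in. The smaller pool sets my target mass m, and each pool contributes volume m/c.

Only when the raw core histone ratios are close to one will I compute log2(R_protein/R_H4), taking R as variant/corrected. This describes the surviving chromosomes, so I should also book the microscope to confirm key changes in intact cells.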